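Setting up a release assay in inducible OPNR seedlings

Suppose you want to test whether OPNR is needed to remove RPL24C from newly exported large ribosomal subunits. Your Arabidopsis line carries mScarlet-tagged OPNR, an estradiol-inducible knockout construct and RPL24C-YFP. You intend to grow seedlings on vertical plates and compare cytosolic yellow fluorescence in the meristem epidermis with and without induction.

**Problem to expect.** Cytosolic RPL24C-YFP rivals the nucleolar signal in normal meristems and is lower three days after OPNR knockout is induced. Do not take this as successful release. In callus lacking OAP1 or CDC48D, other members of the complex, native RPL24C is enriched in cytosolic 60S fractions.

**Remedy.** Change to YFP-NOG1-1, which starts nuclear and rises in the cytosol after the knockout. BUD20-YFP works too, with a different pattern.

1. Move five-day-old reporter seedlings to 5 µM β-estradiol or mock plates.
2. Three days later, check that induced meristems have lost mScarlet.
3. Image several roots per treatment without altering the settings.
4. Subtract background and score a cytosolic increase against the variation among mock roots.

**Interpretation.** The specificity of NOG1-1 for this step is not established in plants. For evidence that RPL24C itself sediments with the particles, extract callus without detergent six days after induction and separate it on 15% to 60% sucrose. Analyse the 60S fractions by mass spectrometry, normalize to total signal, and compare with wild type.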